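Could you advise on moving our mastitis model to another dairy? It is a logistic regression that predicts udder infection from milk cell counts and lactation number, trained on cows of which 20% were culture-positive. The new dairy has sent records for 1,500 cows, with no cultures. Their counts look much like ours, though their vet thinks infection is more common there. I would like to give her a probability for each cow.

Plan on culturing some of those cows, because the correction depends on the herd's true infection rate. Expectation-maximisation offers that rate from scores alone, but assumes infected and healthy cows each have the same predictor distributions on both farms. A slightly different cell counter can masquerade as many extra infections. Simply averaging predictions pulls towards your 20%.

First check that your training data cover these cows' ages. Then pick cows at random, ignoring their scores. About 100 cultures give the infected fraction π within ten percentage points, and 400 within five, at 95% confidence.

Convert each prediction p to q with logit(q) = logit(p) + logit(π) − logit(0.20), where logit(x) = ln[x/(1 − x)]. Compare calibration plots and deviance before and after, ideally on cultured cows you have held aside. If the fit stays poor, refit the intercept and slope on logit(p), or retrain. Agree the action threshold with the vet.

I cannot say how far the shortcuts would miss in cattle, but your cultures will let you check.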